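A genotyper would naturally assume that a melting curve typical of one allele means that only one is present. Yet a variant beneath a PCR primer can make a sample with two alleles look that way, probably because one chromosome copies less efficiently. In general, failing to recover a difference can pass for sameness.

**Exercise**

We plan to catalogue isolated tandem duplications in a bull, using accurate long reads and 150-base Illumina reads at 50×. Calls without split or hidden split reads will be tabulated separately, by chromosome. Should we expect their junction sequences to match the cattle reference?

**Solution**

Again, sameness would be inferred from a process that may drop the differing sequence. The junction corresponds to the faint allele, and the ordinary repeat sequence to the visible one, although no primer mismatch is implied. We would risk overestimating junction identity.

In humans, about three quarters of unsupported duplications have distinguishable junctions, which are probably sequenced poorly. Suspect this in cattle, without assuming the proportion.

To settle it, assemble accurate alternative alleles with 2 kb flanks and measure two things: the share of 150-base junction windows aligning better to a reference carrying the duplication, and the number of error-free reads crossing. A share below 0.3 marks an uninformative junction. A share of at least 0.5, with far fewer reads than the bull's supported duplications receive, points to poor sequencing.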